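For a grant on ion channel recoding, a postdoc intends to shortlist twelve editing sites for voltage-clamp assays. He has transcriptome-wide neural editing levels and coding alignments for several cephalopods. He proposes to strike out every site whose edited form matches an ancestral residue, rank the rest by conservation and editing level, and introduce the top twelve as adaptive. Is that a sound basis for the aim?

Filtering by ancestry is customary, but it mistakes past tolerance of G for proof that editing only compensates. In coleoids, restorative sites are edited more often and more strongly than other nonsynonymous sites, so he could lose good candidates.

The grant's premise also needs checking. Whether ancient recoding sites become G more slowly than synonymous edited sites varies from lab to lab. He should see whether his own answer shifts with species choice or the definition of ancestral editing, always calling that editing without the tested descendant.

Next he can try a transcriptome-wide bound. If editability has no value, the strong recoding sites preferring A number at most the strong synonymous count times the nonsynonymous-to-synonymous ratio among weak sites. The remainder prefer G. He should multiply these groups by the background nonsynonymous and synonymous A-to-G rates respectively, and compare the sum with actual substitutions, using nearby and distant backgrounds in turn.

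Even a robust deficit cannot certify an individual site. He should rank without the ancestry filter and call his twelve sites candidates.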